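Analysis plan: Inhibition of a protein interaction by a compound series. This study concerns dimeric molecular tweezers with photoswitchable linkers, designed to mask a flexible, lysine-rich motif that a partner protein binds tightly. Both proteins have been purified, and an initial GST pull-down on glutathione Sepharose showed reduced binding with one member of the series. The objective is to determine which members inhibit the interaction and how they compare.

Compounds will be compared by solution anisotropy, because tweezers that adsorb to Sepharose can appear falsely inactive. Fluorescent motif peptide (50 nM) will first receive compound (20 µM) or solvent, since displacing an assembled complex may fail. Partner will then be titrated with both concentrations held fixed. Quadratic binding fits will give the endpoint, which is apparent KD with compound divided by KD with solvent. Compounds indistinguishable from solvent will be dropped. Support for fine ranking is limited, so we will repeat titrations, compare confidence intervals and report unresolved differences as ties.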